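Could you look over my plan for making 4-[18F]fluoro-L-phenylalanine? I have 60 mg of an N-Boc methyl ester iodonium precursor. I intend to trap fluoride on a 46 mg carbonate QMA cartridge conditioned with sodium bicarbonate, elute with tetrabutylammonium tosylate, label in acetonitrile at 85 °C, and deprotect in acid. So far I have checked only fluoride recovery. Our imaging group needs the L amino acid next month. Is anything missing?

A neutral eluent displaces basic anions from a carbonate cartridge, so your precursor will be heated with base that can remove its alpha proton. Expect nearly racemic product from an N-Boc methyl ester, with tosylate doing little better than hydroxide.

Spend your month on the precursor. An N-trityl tert-butyl ester can retain essentially all its configuration even with hydroxide, while an N-Boc tert-butyl ester retains most. This ranking rests on limited evidence from tyrosine-type compounds, so verify it for yours.

Drop the bicarbonate, which makes the eluate more basic, and rinse with 2 mL of water only. Trap the fluoride, wash with 0.5 mL of anhydrous methanol, and elute with 4 mg of tosylate salt in 0.5 mL of methanol. Evaporate for 5 minutes at 60 °C under reduced pressure and argon, then label in 0.5 mL of anhydrous acetonitrile for 5 minutes at 85 °C.

Once a racemic standard resolves on chiral HPLC, calculate enantiomeric excess, 100 × (S − R)/(S + R), from the peak areas of both precursor and product.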